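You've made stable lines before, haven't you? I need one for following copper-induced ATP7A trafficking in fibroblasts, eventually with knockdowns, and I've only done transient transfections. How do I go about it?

I haven't worked at a bench, but I'd use lentivirus in immortalised fibroblasts. First try staining endogenous ATP7A, which may spare you making a line.

The 4.5 kb coding sequence makes packaging tight, so use a compact vector with a modest promoter, or piggyBac if titres are poor. Grow the plasmid in Stbl3 at 30°C and sequence it, since it rearranges readily.

With biosafety approval, infect at an MOI around 0.3 with 8 µg/ml polybrene. After 48 hours, select at your kill-curve dose, typically 1 to 2 µg/ml puromycin, reserving another marker for knockdowns. Sort a dim GFP-ATP7A pool, because overexpression causes mislocalisation, and freeze early.

Check for Golgi localisation in 200 µM BCS, dispersal after two to three hours in 100 to 200 µM copper chloride, and return after washout.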